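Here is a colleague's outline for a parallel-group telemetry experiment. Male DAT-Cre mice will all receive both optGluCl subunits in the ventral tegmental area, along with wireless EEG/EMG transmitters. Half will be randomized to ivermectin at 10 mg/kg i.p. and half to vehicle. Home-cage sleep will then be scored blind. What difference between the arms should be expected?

The 10 mg/kg dose stands out. It increases wakefulness and reduces NREM and REM in these males even without functional GluCl, and neither randomization nor telemetry removes that effect. It could shrink, cancel or reverse the fall in wakefulness from silencing.

Lower the dose to 5 mg/kg at lights-on, and expect less dark-phase waking on days two to four. Add β-only drug and vehicle arms, and record all four arms for four days. Subtract the β-only treatment difference from the two-subunit difference, and test the group × treatment interaction.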